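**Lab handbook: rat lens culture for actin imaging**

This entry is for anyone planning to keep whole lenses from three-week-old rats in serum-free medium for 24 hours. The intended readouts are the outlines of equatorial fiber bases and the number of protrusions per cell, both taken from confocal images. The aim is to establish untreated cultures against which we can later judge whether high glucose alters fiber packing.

Choose an FGF2 dose before starting the glucose work. In young mouse lenses, a serum-free day erases hexagonal bases and produces extra protrusions, which 1 ng/mL FGF2 suppresses. The dose for rats has not been established.

1. Fix a few lenses straight after dissection. They define normal shape, which untreated cultures cannot be assumed to retain.
2. Culture a few lenses each with 0, 1 and 5 ng/mL FGF2 in M199 with 0.1% BSA. Stay far below the explant dose of about 100 ng/mL, since 5–25 ng/mL already tightens tip packing in mice.
3. At 24 hours, fix the cultures and stain all sets with phalloidin. Code the samples so that expectations cannot influence scoring.
4. Score the youngest fibers, anchored at the fulcrum, for smooth hexagonal bases. Spikes absent from fresh lenses suggest too little FGF2.
5. Score newly detached fibers for posterior lamellipodia. This zone matters because FGF2 also suppresses normal protrusions in mice.
6. Select the lowest dose that best matches fresh lenses across both zones, and use it in every glucose and control well.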